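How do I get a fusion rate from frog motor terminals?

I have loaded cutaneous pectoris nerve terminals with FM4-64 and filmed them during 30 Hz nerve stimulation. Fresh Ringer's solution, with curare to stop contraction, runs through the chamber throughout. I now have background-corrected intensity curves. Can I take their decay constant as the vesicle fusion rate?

Destaining registers a fusion only to the extent that dye escapes before endocytosis. FM4-64 detaches slowly, and flowing Ringer's removes only what has already detached, so your constant may underestimate fusion.

Record again with about 1 mM Advasep-7 or Captisol, which are β-cyclodextrin dye scavengers, flowing from the wash through the entire train. Then repeat with FM2-10, which detaches faster, plus scavenger. It should destain no faster. If it does, improve clearance before quoting a rate. Reports from different labs are mixed, so run that comparison on your own frog terminals.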